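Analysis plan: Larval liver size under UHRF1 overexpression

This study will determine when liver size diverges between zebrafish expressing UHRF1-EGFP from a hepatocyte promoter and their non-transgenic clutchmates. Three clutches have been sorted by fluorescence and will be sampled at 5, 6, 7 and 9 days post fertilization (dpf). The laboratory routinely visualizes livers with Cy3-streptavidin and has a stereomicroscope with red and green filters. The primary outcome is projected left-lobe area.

The conventional analysis would trace Cy3 in every larva, but that signal does not mean the same thing in both genotypes. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers cease to stain between 5 and 7 dpf, possibly because hepatocyte functions decline. Clutchmates continue to stain. Entering zeros would overstate the deficit, and excluding unstained animals could remove an entire group. We will therefore proceed as follows.

1. Larvae will be fixed overnight in 4% paraformaldehyde, dehydrated into methanol, held overnight at 4°C and rehydrated. After 90 minutes in 3% BSA, they will receive 1:500 Cy3-streptavidin overnight at 4°C.

2. We will omit peroxide bleaching and confirm that EGFP survives processing, using anti-GFP staining if it does not.

3. Each larva's left side will be imaged through both filters. We will record EGFP-positive liver without Cy3. Normal staining in clutchmates processed alongside will argue against a technical fault.

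4. Before comparing genotypes, we will trace each 5 dpf transgenic lobe independently in both channels, excluding gut and yolk, and compute d = ln(EGFP area / Cy3 area). Exponentiating mean d and its confidence limits gives the ratio between labels and its interval. Because we care about size differences of 30% or more, we will require the 95% interval to fall within 0.90 to 1.10, with no dependence of d on size.

5. If this check passes, the primary analysis will use **EGFP for transgenics and Cy3 for clutchmates at every age**.

6. If it fails, we will measure histological sections or breed an independent liver reporter into both groups.

7. Support for exchanging labels is limited to one model at an early age, and EGFP can miss silenced or dedifferentiated tissue. We will therefore examine some 9 dpf livers anatomically.

Figures will identify each group's label and present staining loss as a separate outcome.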